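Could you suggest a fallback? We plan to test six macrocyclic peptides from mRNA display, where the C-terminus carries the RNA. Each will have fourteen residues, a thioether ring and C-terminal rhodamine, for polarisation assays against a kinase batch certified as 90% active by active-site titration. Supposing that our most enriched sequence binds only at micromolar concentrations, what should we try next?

Dead protein would be most people's first thought, but the active-site titration answers that.

My concern is that you will know each peptide through just one derivative. Anything appended to a small ligand can block its contacts or supply new ones. A capture tag built into an RNA-binding probe, for instance, can bury the true target in background, probably because the tag or linker sticks to RNA.

Your appendage is rhodamine, and it might instead hide a good binder by weakening it. In phage display, tolerating the fusion doesn't guarantee tolerating dye: a bicyclic peptide can be micromolar with fluorescein on its formerly fused C-terminus, yet nanomolar bare or N-labelled. For your format and dye, this is only a suspicion.

To settle it, make the peptide unlabelled and N-terminally labelled, or use a distant side chain if the ring occupies that end. Repeat the titration, and measure the unlabelled form by surface plasmon resonance. Abandon the sequence only if that form is weak too.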